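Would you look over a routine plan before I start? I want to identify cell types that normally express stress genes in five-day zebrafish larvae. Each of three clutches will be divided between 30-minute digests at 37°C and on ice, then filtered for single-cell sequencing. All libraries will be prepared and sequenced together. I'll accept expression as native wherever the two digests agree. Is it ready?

Most people would ask about batch effects, but splitting each clutch and processing the libraries together takes care of those.

I'm more concerned that your reference relies on a treatment meant to hold living cells still. Cells can react to the very thing intended to preserve them. Cell biologists meet this when they stall ribosomes with drugs to capture their binding partners. Heavy treatment can reduce the association instead, probably by provoking a stress response.

Ice is your preservative. It slows transcription, but larval cells being digested on it still express heat shock genes, and turn on a cold-specific set too. Anything induced similarly in both arms would pass your test, and you would overstate native expression by an unknown amount.

Treat matching stress transcripts as unresolved until you have measured when they were made. Add 10 mM 4-thiouridine to the dissociation buffers for the 30 minutes, shielded from light, and keep an unlabeled digest for background. Also label intact siblings for 30 minutes and homogenize them, since genes heavily labeled there too may simply turn over quickly. Fix the dissociated cells in 80% methanol, add 10 mM iodoacetamide overnight at room temperature, and quench with DTT. After sequencing, remove molecules with two or more T-to-C conversions, recluster with unchanged settings, and see which stress signatures remain.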